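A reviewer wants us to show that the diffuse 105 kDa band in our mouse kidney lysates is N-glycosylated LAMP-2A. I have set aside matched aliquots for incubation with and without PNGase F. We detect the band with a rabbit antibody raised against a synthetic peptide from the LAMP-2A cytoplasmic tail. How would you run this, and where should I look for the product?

Most people would digest, blot and look for a lower band, and that is right here. Blank digested lanes are a concern with clone GL2A7, although findings vary between labs and need checking locally. Your antibody binds the cytoplasmic tail, which has no glycans for PNGase F to remove, so its epitope should be untouched.

Denature and incubate both aliquots identically, then run them side by side. Check that the treated band sharpens and falls to roughly 40-50 kDa while the mock stays put. That shift demonstrates N-glycosylation.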